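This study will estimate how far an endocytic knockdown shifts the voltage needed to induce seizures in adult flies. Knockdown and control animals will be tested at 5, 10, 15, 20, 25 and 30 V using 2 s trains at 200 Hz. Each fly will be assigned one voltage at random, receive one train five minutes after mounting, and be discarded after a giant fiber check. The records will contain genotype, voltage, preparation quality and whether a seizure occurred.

We will fit an ordinary dose-response model. Voltage series can mislead when the same fly climbs through them, because unsuccessful trains may protect it against later ones, and do so unequally across genotypes. Here every fly receives a single train. Animals tested at 30 V have had no weaker trains, so an additional arm with a higher starting voltage is unnecessary.

After excluding failed preparations and reporting their number by genotype, we will plot the fraction seizing at each voltage with binomial confidence intervals. Logistic regression will model seizure occurrence from voltage, genotype and their interaction. For each genotype, the voltage at which half the flies seize is minus its intercept divided by its slope. The main estimate will be the difference between these voltages, with a 95% interval from bootstrapping flies within each genotype and voltage.

We will inspect the fitted curves against the observed fractions. If a genotype stays below half seizing throughout, we will report its midpoint as beyond the tested range. A shift toward higher voltages will be read as reduced susceptibility.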